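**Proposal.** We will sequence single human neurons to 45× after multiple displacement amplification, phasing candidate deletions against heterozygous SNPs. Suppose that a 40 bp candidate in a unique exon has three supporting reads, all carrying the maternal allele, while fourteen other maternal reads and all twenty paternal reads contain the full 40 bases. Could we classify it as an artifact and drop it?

**Review.** The candidate would be dismissed for lacking unanimous support, and rigid criteria can exclude real cases that narrowly miss the ideal. A drug-pocket score cutoff borrowed from soluble proteins, for instance, rejects real receptor pockets, probably in part because competing sites depress their scores.

For that to matter here, the contrary evidence would have to be explicable as alignment noise. Mismapping or mis-clipping can make an occasional deletion read resemble reference, which is why one such read should be forgiven on the deletion haplotype. But you would have fourteen, each containing the very bases supposed to be missing. The cell's single maternal copy evidently has that sequence.

Discard the candidate as proposed. Two non-supporting reads on that haplotype are enough for rejection, and this call needs no further testing.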